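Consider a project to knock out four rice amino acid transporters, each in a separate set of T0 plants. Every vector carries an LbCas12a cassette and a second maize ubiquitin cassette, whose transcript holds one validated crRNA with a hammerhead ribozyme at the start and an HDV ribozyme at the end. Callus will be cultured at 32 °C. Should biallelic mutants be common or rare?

Processing elements appear only at the ends of the transcript, which recalls designs that leave the interior to another component. That economy can lower overall success even when the component is capable of the task.

In rice, a multi-guide Cas12a array with only terminal ribozymes can edit poorly despite having its own strong promoter. The reason is unknown, and conflicting reports mean that users of such arrays should test them. But this concern requires several guides sharing one pair of ribozymes.

Here each transcript contains a single guide. Every crRNA is therefore already individually flanked and expressed from a dedicated Pol II cassette, the combination that can give near-complete editing. With validated guides, biallelic mutants should be common. The vectors can be used unchanged and the plants genotyped as usual.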